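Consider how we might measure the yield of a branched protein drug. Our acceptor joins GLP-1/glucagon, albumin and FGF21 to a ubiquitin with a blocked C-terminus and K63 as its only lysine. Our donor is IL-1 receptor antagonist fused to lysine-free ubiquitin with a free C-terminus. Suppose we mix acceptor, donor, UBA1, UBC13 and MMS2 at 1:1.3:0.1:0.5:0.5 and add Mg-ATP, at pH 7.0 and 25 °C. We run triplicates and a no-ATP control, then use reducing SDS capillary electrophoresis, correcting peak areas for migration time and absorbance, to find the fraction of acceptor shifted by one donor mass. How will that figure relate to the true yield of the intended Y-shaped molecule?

The measurement counts acceptor that has gained one donor mass, whereas the intended product has that donor specifically on ubiquitin K63. The question is whether anything else contributes appreciably to either peak.

Attachment at the wrong site would give the same shift, and albumin and FGF21 offer many lysines. The no-ATP control cannot reveal this, because it suppresses correct and incorrect ligation alike. However, MMS2 binds the acceptor ubiquitin and presents K63 to the UBC13 active site, strongly favouring that linkage, and there is no E3 to recruit other targets. Stray attachment would have to rival this directed reaction to distort the yield much, which is unlikely. The blocked acceptor C-terminus and lysine-free donor ubiquitin also prevent ordinary chain growth.

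The enzymes could contribute signal too. UBA1, at about 118 kDa, lies near the acceptor at roughly 105 kDa and the product at roughly 130 kDa. At 0.1 equivalent, complete overlap could shift the result by several percentage points, up to about ten, and would not cancel in the ratio. The no-ATP trace and an enzyme-only run allow that peak to be located and subtracted. Donor thioesters on UBA1 and UBC13 are cleaved by thorough reduction, while any stable UBC13-donor adduct runs far away, at roughly 43 kDa. Such an adduct wastes donor, but the resulting loss of yield is measured correctly.

Finally, the product absorbs more per mole and migrates later than the acceptor, but the stated corrections address both differences.

The shifted fraction should therefore closely approximate the true molar yield of the Y-shaped molecule relative to acceptor, probably within a few percentage points once UBA1 is accounted for. It describes conversion before purification losses and does not establish biological activity. A K63R acceptor reaction or peptide mapping would confirm the linkage, but no substantial correction is expected.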